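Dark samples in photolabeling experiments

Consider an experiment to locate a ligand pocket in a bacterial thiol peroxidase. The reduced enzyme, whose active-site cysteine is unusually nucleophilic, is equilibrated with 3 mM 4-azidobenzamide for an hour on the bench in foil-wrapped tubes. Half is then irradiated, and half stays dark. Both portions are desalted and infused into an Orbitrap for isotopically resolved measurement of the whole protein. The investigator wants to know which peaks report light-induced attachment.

The dark portion needs its own table of expected products. It is natural to regard an aryl azide as dormant until irradiated, but at millimolar concentration it can react with a sufficiently reactive thiol in an hour. No light, copper or alkyne is required. Nitrogen leaves, and a sulfenamide remains.

Calculate the shift as the azide mass minus that of molecular nitrogen. With average masses, this is 162.15 − 28.01 = +134.14 Da. Photochemical attachment also expels nitrogen and gives the same shift, so even high resolution cannot separate the two routes by mass.

Search below the parent as well, for sulfur loss at −32.06 Da, taking care not to confuse it with dehydroalanine at −34.08 Da. Its origin is unsettled. If gentler source settings shrink it while the adduct grows, it probably comes from adduct breakdown.

Credit irradiation only with modification beyond that found in the dark. Because this behavior is documented for very few systems, test your own with a dark time course, a vehicle sample and thiol-blocked enzyme. Both dark products should depend on the free thiol.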